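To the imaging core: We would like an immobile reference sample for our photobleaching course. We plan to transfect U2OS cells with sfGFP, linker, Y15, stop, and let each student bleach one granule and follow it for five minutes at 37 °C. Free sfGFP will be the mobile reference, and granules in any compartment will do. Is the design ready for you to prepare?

The usual objection is that Y15 granules are solid-like and barely recover after bleaching, but an immobile reference is just what you have asked for.

We paused instead over the order of the parts, which leaves a small self-associating segment as the final residues of the fusion. The activity of such a segment can vary with what flanks it, so having the right sequence does not guarantee getting the structure.

For Y15 on sfGFP, the last position is a poor one. This is an empirical finding with no known mechanism. Expect weak assembly, with much of the protein remaining dispersed. Students would struggle to find granules, and anyone who bleached a bright diffuse patch instead could see recovery and decide that the assemblies are mobile. You would lose the contrast that the exercise depends on.

We suggest putting the tag first: start, Y15, short glycine linker, sfGFP, stop. If editing your present design is easier, insert HA directly after Y15, ahead of the stop. Mark it as essential on the map, even though nobody will stain for it, and don't assume that another epitope would serve.

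Please also avoid substituting a strictly monomeric green protein. Visible granules appear to need some oligomerization by the cargo, and without it clusters can lower anisotropy yet offer nothing to aim at. With your agreement, we will prepare N-terminally tagged sfGFP and confirm that it gives bleachable granules before the course.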